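An immunologist who dyes newly made mitochondrial protein would naturally assume that dim cells made less of it. But while activated T cells sit in warm medium to shed spare dye, they are already destroying the labelled protein. The dimmest may simply be those that dispose of it fastest.

Now take a geneticist who sees a pile of the histone H3.3 on fly DNA and infers rapid exchange of packaging proteins. At some edges of silenced regions, direct labelling shows comparatively slow exchange. The pile possibly reflects a long stay. Both people have measured how much is there and overlooked how long it remains.

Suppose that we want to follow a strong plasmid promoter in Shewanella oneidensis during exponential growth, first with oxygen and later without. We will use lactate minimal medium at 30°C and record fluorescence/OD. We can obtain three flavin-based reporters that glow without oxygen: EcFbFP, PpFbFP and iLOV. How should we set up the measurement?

Whichever you pick, its lifetime will enter your answer. The reporter is our dyed protein or our histone, and the promoter's activity is the rate we hope to infer. A reporter that is lost faster than it is replaced will tell you that the promoter is closing down. And unlike the immunologist, you can't put everything on ice, because your cells must keep growing.

Reasoning won't tell you which protein to choose. You have to know that in E. coli, with strong expression in minimal medium, especially glycerol, EcFbFP and PpFbFP drift downward under a constant promoter, while iLOV stays nearly flat. That is partly degradation, and possibly a flavin supply that can't keep up. Shewanella may differ, so begin with iLOV and test it against GFP, with the same promoter, vector and medium. Do that aerobically, since GFP needs oxygen, and require matching trends. Then check iLOV against mRNA before trusting the anaerobic curves.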